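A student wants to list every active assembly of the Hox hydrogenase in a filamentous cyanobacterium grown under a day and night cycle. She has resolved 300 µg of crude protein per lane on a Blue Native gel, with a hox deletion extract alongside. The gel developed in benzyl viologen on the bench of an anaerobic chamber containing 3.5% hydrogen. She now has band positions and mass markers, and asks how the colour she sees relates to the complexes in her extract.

A band appears when a complex transfers enough electrons from hydrogen to dye. That rate depends on dissolved hydrogen, which also helps reactivate oxidized enzyme. At room temperature,

[H2] ≈ 0.8 mM × partial pressure in atmospheres.

Her chamber therefore supplies 28 µM, roughly thirtyfold less than pure hydrogen. Because complexes respond unequally, even a major one can fall below visibility. It follows that she should seal the gel with anoxic 1 mM benzyl viologen, flush with 100% H2 at a vented station, and maintain that gas until no new bands appear. A matched chamber gel serves only for comparison.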